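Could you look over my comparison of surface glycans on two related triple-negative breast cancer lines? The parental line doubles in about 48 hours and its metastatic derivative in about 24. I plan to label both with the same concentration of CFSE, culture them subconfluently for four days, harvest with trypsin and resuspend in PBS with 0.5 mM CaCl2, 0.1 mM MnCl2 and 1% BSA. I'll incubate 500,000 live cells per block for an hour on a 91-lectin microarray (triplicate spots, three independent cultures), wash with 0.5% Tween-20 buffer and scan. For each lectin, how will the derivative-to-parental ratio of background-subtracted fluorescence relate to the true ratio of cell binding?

I'll start with the label, because the scanner measures bound cells multiplied by fluorescence per cell. CFSE attaches covalently to cellular proteins and is shared between daughters at each division. Over four days, the parental line divides about twice and keeps a quarter of its label per cell, while the derivative divides about four times and keeps a sixteenth. Loading 500,000 of each equalizes their numbers, but leaves the derivative roughly four times dimmer. Background subtraction cannot correct that, and every independent culture will repeat it. Differences in initial uptake or protein turnover could shift the factor, but cancellation would require a coincidental fourfold advantage for the derivative.

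Next I consider trypsin, which removes some surface glycoproteins. Both lines receive it, so I wouldn't expect a comparable uniform bias, although particular lectins could be affected if the lines carry their glycans on different proteins.

The wash also does more than remove unbound cells. Shear can dislodge weakly held cells, and 0.5% Tween-20 can damage unfixed membranes. Much of the protein-bound dye should survive a brief wash, however, and I have no reason to expect these related lines to differ severalfold in retention. I would keep it short and inspect the spots, but dye dilution remains the large, predictable error.

For each lectin within the scanner's linear range, I expect the measured derivative-to-parental ratio to be roughly one quarter of the true cell-binding ratio. Equal binding will read as about 0.25, a real fourfold increase will look like no change, and weak derivative signals may disappear into background. I would label both lines immediately before the array incubation, measure mean fluorescence per cell by flow cytometry, and divide each signal by that value. For arrays already run, multiplying the ratios by four gives only a rough correction, and counting bound cells would be better.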